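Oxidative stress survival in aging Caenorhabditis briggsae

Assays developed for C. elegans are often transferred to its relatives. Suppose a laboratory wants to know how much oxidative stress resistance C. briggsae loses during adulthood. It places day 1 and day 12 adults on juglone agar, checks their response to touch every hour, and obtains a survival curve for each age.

These curves cannot establish the loss, because resistance may climb before it falls. In C. elegans, acute juglone resistance can peak near day 3, with day 1 adults dying sooner than day 12 adults. The endpoints then suggest improvement and conceal the decline. That pattern comes from one laboratory, and others disagree about early changes, so pilot the dose and staging in C. briggsae.

1. Stagger cohorts to reach days 1, 3, 5, 8 and 12 together, recording hours since the final molt.
2. Prevent internal hatching with FUdR from adulthood. Start from the C. elegans dose of 25 µM, and repeat the early ages without it.
3. Expose all ages to one fresh plate batch. Score hourly, using at least three biological replicates of twenty worms per age.
4. Locate the peak and measure the loss from there.
5. Repeat the series with heat and with 2–4 mM paraquat, scoring paraquat daily.

Treat a reversal confined to juglone as assay-specific. Young adults might take up more juglone, but this is untested, and an early rise can also reflect stronger defenses.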